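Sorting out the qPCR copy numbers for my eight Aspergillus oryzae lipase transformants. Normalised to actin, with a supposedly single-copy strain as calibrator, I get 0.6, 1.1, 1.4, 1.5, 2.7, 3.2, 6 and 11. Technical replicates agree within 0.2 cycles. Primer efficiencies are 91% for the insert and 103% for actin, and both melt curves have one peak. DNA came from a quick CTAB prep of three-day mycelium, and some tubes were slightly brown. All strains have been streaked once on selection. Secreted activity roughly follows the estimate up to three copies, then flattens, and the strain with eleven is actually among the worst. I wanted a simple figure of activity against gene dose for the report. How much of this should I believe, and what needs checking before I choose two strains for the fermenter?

Believe the broad ranking of low, medium and high, but not the exact numbers. A 0.2 cycle difference is already about 15%, so 1.1, 1.4 and 1.5 aren't convincingly different. The plateau is plausible, since secretion or transcription factors often become limiting, though your worst strain could also reflect silencing or a damaging insertion.

I'd check these in order:

- The strains may be heterokaryons, because A. oryzae conidia are multinucleate and one streak rarely purifies them. That could explain 0.6 and 1.5. Do two or three rounds of single-spore isolation.
- Brown DNA may inhibit PCR. Column-clean it and compare neat with tenfold diluted template, expecting a shift of about 3.3 to 3.6 cycles.
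- Your efficiencies differ enough to matter, so use the Pfaffl correction, matched DNA inputs and three independent extractions.
- The calibrator scales everything. Confirm it by Southern blot or digital PCR, and check that your primers don't also amplify a native lipase gene.

Plot activity per unit biomass against estimated relative copy number, with error bars on both axes and no fitted line.

Choose on measured performance. The 2.7 and 3.2 strains are my provisional picks, with the six-copy strain as reserve. Retest them after purification in triplicate flasks of production medium, and again after about five passages without selection, since tandem copies can be lost.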